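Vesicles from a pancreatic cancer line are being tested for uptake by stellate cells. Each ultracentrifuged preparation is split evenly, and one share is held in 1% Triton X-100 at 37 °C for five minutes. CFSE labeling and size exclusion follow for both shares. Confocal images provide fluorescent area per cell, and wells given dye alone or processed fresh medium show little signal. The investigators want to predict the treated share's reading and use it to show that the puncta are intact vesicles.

Follow the label through the procedure. Let a fraction f of the untreated signal above background come from vesicles, and let 1 − f come from co-pelleted aggregates. Both contribute because CFSE reacts with protein amines and the column distinguishes only size.

Suppose detergent leaves a fraction p of the vesicle signal and q of the aggregate signal, while newly clumped material adds g. If contributions add linearly, the percentage remaining is:

R = 100[pf + q(1 − f) + g].

Predicting zero requires all three terms to vanish. Yet R is near 100 if vesicles dominate and survive, if aggregates dominate and persist, or if new clumps replace what was dissolved. Such a reading is a realistic outcome of this brief treatment. Dark blanks constrain none of these terms, and R alone cannot separate them. The procedure follows from this.

1. Make p as small as practical. With about 10^16 Triton molecules per microliter of 1% solution and 10^5 lipids per vesicle, their ratio is 10^11 × microliters / particles. Values around two or three may be inadequate, so test increased volume and duration.
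2. Above all, identify the remaining term. Compare the two eluates for particle number, fluorescence, and electron microscopic appearance. Bilayers implicate p. Fluorescent particles without bilayers suggest q or g, and warrant additional purification, such as a density gradient.
3. Establish background with buffer, dye-only, and identically processed unconditioned medium.
4. Preserve the comparison by using equal inputs and eluate volumes, and verify sensitivity to loss with serial dilutions.
5. Quantify area exceeding a blank-based threshold, without large autofluorescent debris. Estimate R as 100 × (treated − dye-only) / (untreated − dye-only), taking its confidence interval across independent preparations.

Small R supports detergent sensitivity. Large R leaves f unknown, permitting only a claim of cell-associated CFSE-labeled material. Direct support comes from one tumor source in a noisy assay, so these steps are reasoned checks whose outcome must be measured locally.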